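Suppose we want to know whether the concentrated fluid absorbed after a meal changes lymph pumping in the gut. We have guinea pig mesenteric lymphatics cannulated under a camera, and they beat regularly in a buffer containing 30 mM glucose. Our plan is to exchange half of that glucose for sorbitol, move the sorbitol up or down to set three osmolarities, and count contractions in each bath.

Set osmolarity with mannitol, and validate it before you trust it. Sorbitol can slow lymphatics even when osmolarity stays constant. In rat diaphragm, expect 16.5 mM to cost about a fifth of the frequency within ten minutes, and 33 mM about half. Our three baths would therefore also be three doses of a possible inhibitor.

Start with the glucose, because high levels can suppress pumping too. Compare 30 mM with about 5 mM and choose a level that does not slow the vessels.

Next, record five minutes in that glucose-only buffer and twenty in a mannitol control of equal osmolarity, keeping glucose non-suppressive in both. Leave other vessels in glucose alone. However long the groups agree is your working window. Rat diaphragm allows roughly twenty minutes, but we must establish the guinea pig's limit ourselves.

Every minute in mannitol counts, so equilibrate without it. Then take a five-minute mannitol baseline and give each vessel one test bath, with salts and glucose fixed. Count every minute, and report peak and late responses against baseline and time-matched controls.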